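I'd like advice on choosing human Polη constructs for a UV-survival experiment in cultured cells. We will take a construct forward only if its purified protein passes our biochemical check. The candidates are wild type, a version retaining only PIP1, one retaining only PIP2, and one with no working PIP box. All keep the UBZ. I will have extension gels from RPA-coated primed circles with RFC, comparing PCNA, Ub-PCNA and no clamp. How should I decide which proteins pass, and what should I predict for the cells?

Set a separate expectation for each construct. A blanket rule that clamps must never reduce activity would wrongly eliminate two of your candidates.

First, run the proteins side by side at 0.25, 0.5 and 1 nM, with verified reference material. Use 1.3 nM template, 364 nM RPA, 10.4 nM RFC and 20 nM clamp trimer. Incubate for 10 minutes at 30°C and pH 7.5 with 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP.

Second, check that basal activity is normal and high enough to reveal a decrease. Confirm that wild type rises with PCNA and further with Ub-PCNA. If it isn't stimulated, troubleshoot before judging anything else.

Third, compare each protein with its own no-clamp lane. The PIP1-only protein should rise marginally with PCNA and rise with Ub-PCNA. The PIP2-only protein should fall with PCNA and rise slightly with Ub-PCNA. The triple mutant should fall with both.

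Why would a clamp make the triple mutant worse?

The UBZ needs at least one PIP box to give net stimulation, so ubiquitin cannot rescue it. Why extension actually drops below baseline is unsettled. Loaded PCNA might obstruct the primer end, or RFC held there with it might be responsible. Your decision does not depend on which is right.

Fourth, take numerical limits from your own replicates of verified preparations. If the triple mutant is flat or stimulated, verify its identity and your conditions before discarding it. Even the expected pattern does not prove identity or purity.

Finally, predict survival only broadly. Stimulation generally tracks UV protection, and the triple mutant is impaired in cells, but the PIP2-only protein protects almost fully despite its weak showing on gels. If basal activities are normal and these directions hold, take all four forward, with the triple mutant as your impaired comparison.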